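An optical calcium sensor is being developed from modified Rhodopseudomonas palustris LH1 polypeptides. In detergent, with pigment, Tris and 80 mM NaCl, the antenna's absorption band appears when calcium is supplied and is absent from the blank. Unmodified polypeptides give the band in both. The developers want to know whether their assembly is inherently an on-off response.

A blank looks empty whenever assembly falls below detection. Salt can depress marginal assembly that far at an ionic strength of merely 0.06 M, leaving robust, unmodified chains unaffected. A modest calcium boost then resembles a switch.

Since I = ½Σcz² (c is molarity, z is charge), the NaCl alone contributes 0.08 M, and typical phosphate buffer would contribute 0.12 M. The test therefore belongs near 0.02 M. Use 50 mM Tris, pH 8.5, without salt, and compare chilled spectra with and without 5 mM CaCl₂. These figures are tentative, so verify them by reintroducing NaCl incrementally.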